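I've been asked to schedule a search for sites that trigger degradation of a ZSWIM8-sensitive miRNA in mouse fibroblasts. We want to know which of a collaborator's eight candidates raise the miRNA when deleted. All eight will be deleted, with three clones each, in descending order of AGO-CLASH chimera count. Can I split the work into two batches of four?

That ordering makes me pause, since evidence of a first step can oversell the last. Chimeras show binding, and abundant ones can be poor triggers, probably because degradation usually needs extensive 3′ pairing. Labs differ on this. If I were shortlisting, I'd filter on pairing and conservation of both segments, rank by 3′-region binding energy, and check against known triggers.

But a poor ranking loses a trigger only when it decides what goes untested. Here the eighth site gets the same deletion as the first, so counts can change only when I learn each answer.

I'll keep the order and run two batches of four, each with its own control clones, then report when all eight have been measured.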